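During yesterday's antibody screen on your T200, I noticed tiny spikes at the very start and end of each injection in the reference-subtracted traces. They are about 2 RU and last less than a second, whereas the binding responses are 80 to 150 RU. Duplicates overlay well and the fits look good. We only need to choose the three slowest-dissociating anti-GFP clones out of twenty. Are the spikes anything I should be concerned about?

No, those spikes are harmless. The sample reaches the reference and active flow cells a fraction of a second apart, so any refractive index difference between sample and running buffer briefly fails to cancel at the start and end of each injection. A 2 RU blip lasting under a second won't affect off-rates measured over minutes from responses of 80 to 150 RU.

Go ahead and rank the clones by off-rate, leaving out the first few seconds after the injection ends and using the same window for all twenty. There is no need to repeat the screen.

When you pick your three, check that they decay enough to be told apart, roughly 5% or more, and that third and fourth place differ by more than the duplicates do. If several are essentially flat, rerun just those with 20 to 30 minutes of dissociation and matching buffer blanks.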